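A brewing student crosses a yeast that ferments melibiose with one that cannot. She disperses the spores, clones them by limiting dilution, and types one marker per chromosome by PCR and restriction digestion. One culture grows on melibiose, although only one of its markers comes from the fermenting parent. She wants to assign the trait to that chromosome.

**Does the digest establish that this culture has one genotype?**
No. A well can receive several spores, and digests can miss even a sizeable second population, which could take over on melibiose.

**What else could the digest overlook?**
It misses mutations outside its few cutting sites.

**What should she do before assigning the trait?**
She should sequence the tested culture and both parents, inspecting raw reads for both parental alleles and for new changes. She should then streak for single colonies, retype and retest several, and confirm that growth follows the chromosome in independent progeny.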